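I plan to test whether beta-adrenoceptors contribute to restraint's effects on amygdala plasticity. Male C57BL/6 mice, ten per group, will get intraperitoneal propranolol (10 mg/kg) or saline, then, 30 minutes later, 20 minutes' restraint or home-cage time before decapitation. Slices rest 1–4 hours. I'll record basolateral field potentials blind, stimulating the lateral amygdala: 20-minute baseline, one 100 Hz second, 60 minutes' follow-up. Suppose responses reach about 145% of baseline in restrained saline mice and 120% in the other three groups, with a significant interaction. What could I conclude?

Your field potential reflects synaptic currents and synchronous firing, so its percentage increase depends partly on where the baseline sits on the input-output curve. Could the injection shift that baseline or alter potentiation? Handling and injection are mildly stressful, but all four groups receive them, and saline is an innocuous vehicle. A shared effect could move the 120% reference level, but would not readily produce an extra 25 points only in restrained saline mice. Injection stress strong enough to saturate the response would instead have hidden that difference.

Propranolol might also suppress potentiation directly, through residual drug or membrane effects. However, slices have at least an hour to wash, and unrestrained propranolol mice reach the same 120% as unrestrained saline mice. General suppression large enough to explain your result should show up there.

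If beta-adrenoceptors played no part, you would expect both restrained groups to reach about 145%, with no interaction. Your supposed result shows the selective loss of enhancement that the hypothesis predicts.

You could therefore conclude that brief restraint enhances long-term potentiation in the lateral-to-basolateral amygdala pathway of male mice, and that propranolol pretreatment prevents this enhancement while sparing ordinary potentiation. That supports a contribution of beta-adrenoceptors to the effect of restraint. Because the drug is systemic and nonselective, the experiment leaves open which subtype is involved and whether the relevant receptors lie within the amygdala.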